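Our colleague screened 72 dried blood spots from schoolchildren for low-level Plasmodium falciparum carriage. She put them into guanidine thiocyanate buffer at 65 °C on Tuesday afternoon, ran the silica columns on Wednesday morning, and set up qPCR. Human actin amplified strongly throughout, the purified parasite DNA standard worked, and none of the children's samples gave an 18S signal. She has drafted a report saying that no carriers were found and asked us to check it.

The report should wait, because the extraction may have erased the signal. Leaving spots in this buffer at 65 °C overnight can push sparse parasite DNA below detection while releasing more human DNA. Strong actin is thus compatible with complete failure. The purified standard never went through lysis, so it vouches only for the PCR.

She should take unused spots, shake them at 65 °C for one hour, and go straight through binding, washing and elution. Each run needs a blank and a parasite-positive spot of about 2,000 parasites/mL, handled exactly like the children's samples. Negatives count only when that spot amplifies. Retesting Wednesday's eluates would not restore what was lost.

The effect is known from only one laboratory's cultured material, so she should also check it locally. She can extract at least three weak positive spots under each timing and run duplicate reactions. With efficient amplification, the fraction recovered overnight is roughly 2^(one-hour 18S Ct − overnight 18S Ct). Until the repeat is done, the children's status is undetermined.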